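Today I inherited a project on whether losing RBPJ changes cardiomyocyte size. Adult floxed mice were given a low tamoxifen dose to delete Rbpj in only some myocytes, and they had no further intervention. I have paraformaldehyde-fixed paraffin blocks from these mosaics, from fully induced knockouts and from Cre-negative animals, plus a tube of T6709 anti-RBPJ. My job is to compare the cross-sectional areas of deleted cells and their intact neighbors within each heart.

Ordinarily I would stain with the supplied antibody and call every dark nucleus deleted, but that would put many intact cells in my deleted group. T6709 seems to mark Notch activation, and unstressed adult myocytes barely stain with it despite having RBPJ. Any real size difference would be diluted, and the rare positive cells might be unusual ones with active Notch. Amplifying would not make that classification trustworthy, so I will work in this order.

1. I will obtain a total-RBPJ antibody, Cell Signaling's rabbit D10A4, because every later measurement depends on sorting the cells correctly.
2. I will try both clones on serial Cre-negative sections, with pressure-overloaded heart as a T6709 positive control. The support for their difference is qualitative and largely chromogenic, and other groups' results are mixed, so I want to see it myself.
3. I will heat-retrieve at pH 9, block in 5% BSA, and incubate overnight at 4°C with D10A4 at 1:300 plus mouse anti-α-actinin. Rabbit anti-PCM1 would need direct conjugation or validated sequential staining.
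4. I will add fluorescent secondaries for an hour at room temperature, with DAPI for nuclei and wheat germ agglutinin for cell borders.
5. I will keep the dilution that best separates Cre-negative from fully induced myocyte nuclei. Controls should have clear nuclei and faint cytoplasm, and non-myocytes should stain in every group.
6. I will estimate loss as 1 − (positive myocyte fraction in mosaics ÷ positive myocyte fraction in controls). If many control nuclei are dark, I cannot yet classify individual cells.
7. I will then measure transversely cut myocytes with a visible nucleus, since a profile without one cannot be classified. I will compare positive and negative cells within each heart and treat each mouse as one replicate.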